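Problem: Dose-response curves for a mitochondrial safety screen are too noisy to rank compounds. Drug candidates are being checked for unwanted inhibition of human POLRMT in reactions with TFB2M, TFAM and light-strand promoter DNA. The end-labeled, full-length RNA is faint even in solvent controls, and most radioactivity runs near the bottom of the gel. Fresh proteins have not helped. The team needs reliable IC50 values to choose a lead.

Prime with the +1 to +3 RNA trinucleotide, carrying the label on its 5′ phosphate, before refitting any curves. It is easily passed over because it repeats one base three times, but it is a productive and specific primer.

Look up what the current protocol uses. A dinucleotide can waste label in slipped products and in a dead-end trimer made by premature addition of the +4 nucleotide. Buying the +2 to +4 trimer will not cure this, since it primes poorly however secure its different final base appears. Either can weaken the control signal and leave partly inhibited samples near background. How much signal a switch recovers is not established, so compare old and new primers in adjacent lanes.

Accept the replacement if it forms no ladder with just the repeated nucleotide, gains one base with just the +4 nucleotide, and yields correctly sized run-off with the complete unlabeled NTP mix. Increase primer until yield stops rising, and titrate TFAM, which inhibits in excess. Leftover primer at the bottom of the gel is normal. Repeat the dilution series within the linear phase, and fit the run-off fraction of each lane relative to solvent controls.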